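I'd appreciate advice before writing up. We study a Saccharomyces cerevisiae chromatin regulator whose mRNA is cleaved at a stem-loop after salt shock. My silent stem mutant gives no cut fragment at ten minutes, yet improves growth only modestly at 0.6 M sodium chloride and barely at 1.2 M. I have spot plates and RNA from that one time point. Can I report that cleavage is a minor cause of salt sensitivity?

Not yet. Your silent changes may have exchanged one decay signal for another by supplying a 3′ splice site, which would hide part of the rescue.

First, check whether they create a pyrimidine, adenine, guanine triplet downstream of a possible 5′ splice site, including cryptic ones in coding sequence. Without a usable 5′ site, this concern does not apply.

Second, remove a few codons from the loop tip, keeping the frame, and establish that the protein functions and the RNA escapes cutting. Plate this strain beside wild type and your mutant, each with and without the 5′ site disabled. If disabling it does little alone but lifts your mutant to a better-growing deletion strain's level, added splicing probably masked rescue.

Third, sequence RT-PCR products spanning the 5′ site, edit and native acceptors. A nuclear exosome mutant helps expose unstable products. Sample through at least an hour, because splicing-mediated decay can pause after salt shock.

Report growth rates from an allele without new junctions at both concentrations. Severe stress may require blocking both routes even when cleavage dominates under moderate stress.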